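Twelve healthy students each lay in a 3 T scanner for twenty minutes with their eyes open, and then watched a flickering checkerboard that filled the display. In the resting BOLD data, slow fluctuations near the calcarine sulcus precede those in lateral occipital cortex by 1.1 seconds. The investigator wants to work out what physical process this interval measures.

Read the interval primarily as a difference in local hemodynamic response timing. Each signal is a trigger convolved with a vascular response, so approximately:

Lag = trigger arrival difference + response delay difference.

Blood arrival contributes up to about 0.5 seconds and visual neural latency under 0.1, probably leaving response delay dominant. That term applies to network activity too, so it outlasts global signal regression.

Results elsewhere conflict, so check by correlating resting and checkerboard lag maps. The checkerboard makes the first term nearly zero, so similar maps support this reading.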